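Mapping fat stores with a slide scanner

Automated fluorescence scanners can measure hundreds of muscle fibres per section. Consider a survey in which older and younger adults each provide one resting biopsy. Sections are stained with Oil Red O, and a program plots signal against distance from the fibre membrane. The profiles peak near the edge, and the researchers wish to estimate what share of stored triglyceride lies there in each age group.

A lipid map depends on the dye that draws it. Oil Red O assigns a larger share of muscle lipid to the periphery than BODIPY 493/503 does, and reveals only about half as many droplets. High background and staining of membrane lipids may both contribute. Scanning more fibres simply makes a distorted profile more precise.

Before interpreting the peak as storage, fix adjacent sections from both age groups, label fibre type and laminin, and apply BODIPY for 20 minutes in the dark. Scan within a day, checking that individual droplets are resolved. Keep thresholds uniform and calculate peripheral share as 100 × stained area in the outer band / stained area in the whole fibre. Try bands of 2 µm and 5 µm, and compare the dyes within each fibre type.

If the peak shrinks, the original estimate was dye-dependent. Support for preferring BODIPY comes from few people, all lean men, so electron microscopy is valuable where the answer is critical. Unconfirmed profiles should be reported only as distributions of staining.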